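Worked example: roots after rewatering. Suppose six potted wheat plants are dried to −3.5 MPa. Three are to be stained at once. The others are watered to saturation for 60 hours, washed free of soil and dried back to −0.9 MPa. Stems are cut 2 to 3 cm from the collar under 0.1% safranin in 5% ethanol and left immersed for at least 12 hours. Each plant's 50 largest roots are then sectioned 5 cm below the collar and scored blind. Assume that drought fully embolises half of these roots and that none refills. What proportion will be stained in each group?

The obvious reading is that about half the roots will stain in both groups. Dehydrated root tissue draws dye from the cut stem through any xylem that still conducts. Fully embolised roots cannot carry that flow, and without refilling they remain blocked after watering.

Two things could undo this. First, fully rehydrated roots would have little tension to pull in dye, so working roots might go unstained. Drying the rewatered plants back to −0.9 MPa restores that pull, while being far too mild to embolise xylem that withstood −3.5 MPa. Uptake will be weaker than in the drier plants, but 12 hours is ample for a path of only 7 to 8 cm.

Second, rewatering could produce new crown roots, which might enter the 50 largest and look like recovery. To count as stained, they would need conducting xylem 5 cm below the collar. At roughly 1 to 2 cm of growth a day, after a lag following such severe stress, few if any could manage that in 60 hours. Even three new stained roots displacing old ones would raise the expected proportion only to about 53%.

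The obvious reading therefore holds. About 50% of the roots, or 25 of the 50 per plant, will be stained both in the plants tested at once and in those rewatered.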